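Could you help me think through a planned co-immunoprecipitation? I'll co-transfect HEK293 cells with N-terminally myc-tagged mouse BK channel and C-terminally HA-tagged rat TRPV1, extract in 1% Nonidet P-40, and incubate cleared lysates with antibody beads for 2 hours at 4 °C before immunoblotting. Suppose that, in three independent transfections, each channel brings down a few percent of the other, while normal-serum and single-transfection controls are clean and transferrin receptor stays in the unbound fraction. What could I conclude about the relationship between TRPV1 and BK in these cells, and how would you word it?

My first question is whether the channels could come down together simply by sharing a scrap of incompletely dissolved membrane. That would require sizeable fragments to survive 1% Nonidet P-40 and clearing, and I would expect those to carry some transferrin receptor. Its absence doesn't exclude small specialised domains, but it makes general membrane carryover unlikely. The other controls argue against sticky beads and antibody cross-reaction.

Could the tags mislead me? They might alter gating or coupling, but this experiment measures neither. To undermine a positive result, these short peptides would have to create the association, and myc and HA have no appreciable affinity for each other.

I also wonder about overexpression, which can favour encounters that are rare at native levels, including in the endoplasmic reticulum. That limits extrapolation to neurons, but your question concerns the transfected cells. A few percent recovery is reasonable when channels mainly form their own tetramers and some complexes dissociate during washing, so I wouldn't treat it as either a warning or the true bound fraction.

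I would conclude that the channels associate in this system, and write: "Myc-tagged mouse BK and HA-tagged rat TRPV1 reciprocally co-immunoprecipitated from co-transfected HEK293 cells, whereas transferrin receptor did not, indicating that a fraction of the two channels is present in a common complex." That leaves open whether the contact is direct, occurs at the cell surface or produces functional coupling.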